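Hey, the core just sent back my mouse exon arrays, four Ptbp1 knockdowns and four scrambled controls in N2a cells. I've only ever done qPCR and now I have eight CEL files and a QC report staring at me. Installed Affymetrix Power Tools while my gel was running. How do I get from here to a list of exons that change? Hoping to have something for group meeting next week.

Summarize with Power Tools, then test in R with limma. A week is enough. First check the QC report for outliers, and download the MoEx-1_0-st-v1 library and annotation files from Thermo Fisher.

Run apt-probeset-summarize with -a rma-sketch and -a dabg, supplying the PGF (-p), CLF (-c), background BGP (-b), core PS file (-s), output folder (-o) and all eight CELs. For gene values, repeat RMA with the core MPS file (-m) replacing -s.

Keep genes expressed in both groups and probesets with DABG p < 0.05 in three samples of either group. Run lmFit and diffSplice, grouping by transcript cluster, and take FDR below 0.05. AltAnalyze is a point-and-click alternative if R is unfamiliar.

Ptbp1 should fall, while Ptbp2 and its exon 10 inclusion should rise. Plot your top ten, then confirm with flanking RT-PCR.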